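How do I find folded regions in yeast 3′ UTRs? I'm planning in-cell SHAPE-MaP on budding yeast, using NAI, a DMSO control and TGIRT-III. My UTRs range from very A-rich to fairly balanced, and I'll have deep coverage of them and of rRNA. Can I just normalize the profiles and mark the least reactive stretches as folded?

**Best answer:** Make one plot first. In Arabidopsis seedling mRNA, your reagent and enzyme give a smaller mutation increase at A than at C, G or U, even though A is ordinarily among SHAPE's best responders. That rests on limited evidence, nobody knows why it happens, and it isn't established for yeast. If it carries over, your quietest stretches might simply be your most A-rich.

Take unnormalized rates at positions with 1,000 reads or more, split them by base, and overlay the cumulative curves for NAI and DMSO. If A shifts as far as the others, your plan is fine.

If it shifts less, go to rRNA positions known to be both unpaired and accessible. When A underperforms the other bases even there, suspect the assay. When it responds normally, the quiet As elsewhere probably reflect pairing or protection, which rescaling could erase.

Whenever A trails, rank your stretches a second time using only C, G and U. Mark the ones that stay near the bottom as your folded candidates.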